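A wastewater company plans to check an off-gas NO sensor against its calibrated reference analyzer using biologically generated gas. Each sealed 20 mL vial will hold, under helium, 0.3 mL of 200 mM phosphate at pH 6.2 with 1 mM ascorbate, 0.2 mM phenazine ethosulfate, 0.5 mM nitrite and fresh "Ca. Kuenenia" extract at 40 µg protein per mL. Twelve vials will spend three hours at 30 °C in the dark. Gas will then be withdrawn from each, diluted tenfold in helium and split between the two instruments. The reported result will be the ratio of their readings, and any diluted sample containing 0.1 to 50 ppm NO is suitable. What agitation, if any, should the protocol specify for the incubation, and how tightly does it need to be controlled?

Shaking is usual in headspace assays because a measured production rate can be limited by gas transfer out of the liquid. Here the result is a ratio between two instruments reading the same gas, so agitation matters only if it determines whether samples fall within the usable range.

The upper limit is safe. Each vial holds 0.3 mL × 0.5 mM = 150 nmol of nitrite. At about atmospheric pressure and 30 °C, the headspace holds 19.7 mL ÷ 24.9 mL/mmol = 0.79 mmol of gas. Complete conversion would give 150 nmol ÷ 0.79 mmol = 190 ppm, or 19 ppm after tenfold dilution.

The lower limit requires only 0.1 ÷ 19, or about 0.5%, of the nitrite to appear as NO. Fresh extract with nitrite-reducing activity, excess ascorbate and a mediator should manage that in three hours, although its activity is not stated.

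Could NO remain trapped in still liquid? Spread over a vial base of roughly 3 cm², the depth is 0.3 cm³ ÷ 3 cm² = 0.1 cm. The diffusion time is of order (0.1 cm)² ÷ 0.00002 cm²/s = 500 seconds, far shorter than the incubation. NO is also poorly soluble, so nearly all of it belongs in the large headspace at equilibrium.

Could it be consumed before escaping? Helium removes the oxygen needed for autoxidation, and no ammonium is supplied to support hydrazine synthesis. Other reactions might lower the yield, but they would have to remove nearly all the potential NO to matter. Settling is unimportant for a dilute extract in so thin a layer, and differences in yield between vials cancel because both instruments receive the same sample.

The protocol should specify static, upright incubation, with no agitation and therefore no agitation tolerance. Diluted samples are expected to lie between 0.1 and about 19 ppm. Their exact level depends on the extract, but confidence is high that shaking would not improve the comparison.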